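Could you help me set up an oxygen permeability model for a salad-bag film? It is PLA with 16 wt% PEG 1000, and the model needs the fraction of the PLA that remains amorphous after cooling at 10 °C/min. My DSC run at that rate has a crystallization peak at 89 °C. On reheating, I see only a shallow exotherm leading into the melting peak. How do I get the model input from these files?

The heat released per gram of PLA crystals depends on their form, and at your PEG level the α form can grow below 100 °C. Your shallow exotherm does signal α′ converting to α, but a little α′ can develop during reheating with no visible peak. Neither feature shows that the cooled film contains α′.

I would proceed this way.

1. Take the cooling crystals to be α, and verify that with an X-ray pattern, since direct support covers very few conditions.
2. Express both runs as specific heat and subtract the blend's liquid baseline. Integrate from the melt and divide by the actual PLA fraction to get H(T). The runs should agree just above the glass transition.
3. Find the cooling maximum of X = H(T)/(45.7 + 0.74T − 0.0011T²), with H in J/g and T in °C.
4. Enter 1 − X in your model and record the calibration.

Using the α′ enthalpy would make PLA that is 70% amorphous appear about 60% amorphous, so you would predict too good a barrier.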